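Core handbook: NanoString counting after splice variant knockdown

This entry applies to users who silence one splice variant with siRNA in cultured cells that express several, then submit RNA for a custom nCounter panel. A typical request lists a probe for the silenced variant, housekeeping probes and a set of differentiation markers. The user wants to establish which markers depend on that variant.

1. Add probes for every expressed variant and a shared region before ordering. This matters most, because variants lacking the siRNA's target sequence often change reproducibly anyway. Some siRNAs raise them and others lower them, usually by less than the target changes. A target probe alone cannot reveal the resulting mixture.

2. Submit each siRNA as its own sample, ideally four per variant. Pooling conceals their individual effects, knockdown is uneven, and agreement between just two can mislead.

3. Include a non-targeting control, an independent repeat of it, and a pool against all variants. These provide the baseline, the noise and a whole-gene comparison. The pool alone can miss a variant-specific response.

4. Run a pilot. Sibling shifts are documented for a limited set of genes and have no established numerical range. Some siRNAs produce none.

5. Correct counts for background, normalize to housekeeping probes and divide by control. Report the target level T, each sibling level S, and T/S. Substituting 1 for S understates the skew when a sibling rises and exaggerates selectivity when it falls.

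6. Collect three independent transfections. A shift counts as real when it recurs beyond control variation, which recounting one RNA preparation cannot establish.

7. For two variants, compare the shared probe's relative level with fT + (1 − f)S, where f is the target's baseline fraction. The parts should add up, so a mismatch suggests a probe problem or an overlooked variant.

8. Pass siRNAs that reduce the target both absolutely and relative to its siblings. Demanding motionless siblings discards useful reagents. Classify roughly equal reductions as whole-gene knockdown.

9. Examine each marker against T, S and T/S. Assign it to the target most confidently when its response survives sibling shifts in either direction and differs under sibling knockdown. Otherwise, state that sibling changes and off-target effects remain possible causes.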